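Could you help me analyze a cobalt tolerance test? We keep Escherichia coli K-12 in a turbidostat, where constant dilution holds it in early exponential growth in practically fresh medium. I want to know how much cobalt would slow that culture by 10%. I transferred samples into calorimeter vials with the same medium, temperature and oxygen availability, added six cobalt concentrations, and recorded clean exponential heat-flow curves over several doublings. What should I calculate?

Take each early growth rate from the slope of ln(heat flow) versus time. Express it as a fraction of the cobalt-free rate, plot that against concentration, and interpolate to 0.9, using replicate vials to estimate uncertainty.

This approach can understate harm when batches deplete their nutrients and enter later phases, where maximal rate and apparent affinity need separate comparisons. Your turbidostat never lets cells get that far. Even if those two properties shifted and canceled, their net effect in fresh medium is exactly what you want, and the early slope measures it.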